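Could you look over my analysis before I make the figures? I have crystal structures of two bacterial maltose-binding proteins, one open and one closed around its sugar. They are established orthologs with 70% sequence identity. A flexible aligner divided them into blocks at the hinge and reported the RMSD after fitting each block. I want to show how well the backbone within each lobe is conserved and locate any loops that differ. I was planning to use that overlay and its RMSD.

Your plan suits your question. Fitting blocks independently is misleading when the RMSD is used to tell homologs from unrelated proteins, since it makes the unrelated ones look similar too. Your proteins are established orthologs, and you are asking about local shape, so there are no decoys to reject. A single fit of the whole chain would mostly show the lobes closing and obscure the details you want.

First, check that the block boundaries lie at the hinge and that no extra break has absorbed a loop difference. Next, report the matched length and Cα RMSD for each block, along with the combined value. Then plot the distance between matched Cα atoms against residue number in the flexible overlay, marking unmatched stretches as well. Examine the peaks for weak electron density or crystal contacts, and bear in mind that differences near the sugar may reflect binding.

Use the overlay for your figure, and state in the legend where the breaks are and that the blocks were superimposed separately.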